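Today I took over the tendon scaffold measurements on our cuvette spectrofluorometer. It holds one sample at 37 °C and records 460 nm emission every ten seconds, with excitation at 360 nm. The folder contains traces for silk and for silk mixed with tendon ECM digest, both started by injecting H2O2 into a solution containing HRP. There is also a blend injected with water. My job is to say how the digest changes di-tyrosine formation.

I should run cuvettes of ECM alone, at the blend's concentration, with the same HRP and peroxide doses. Together those reagents can lower ECM's background for around ten minutes, and more peroxide lowers it further. That is chemistry, so a cuvette offers no escape. Neither the water injection nor the stretch before injection contains the loss, and a rising blend trace could be hiding it.

I will average the new traces and mark their lowest point as tmin. Each then gives E(t) = F(t) − F(tmin), valid only from tmin, and a separate drop, D = F(0) − F(tmin). An enzyme-free ECM cuvette will show drift.

After aligning all runs at injection, I will subtract starting values from silk and blend, then overlay the blend on silk plus E(t). They need not agree. Silk might protect the background or bond with ECM, and this instrument cannot tell me which. Any conclusion that changes when I add D to the blend's plateau remains open.

The evidence comes only from meniscus, so if tendon never dips, I can subtract normally.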